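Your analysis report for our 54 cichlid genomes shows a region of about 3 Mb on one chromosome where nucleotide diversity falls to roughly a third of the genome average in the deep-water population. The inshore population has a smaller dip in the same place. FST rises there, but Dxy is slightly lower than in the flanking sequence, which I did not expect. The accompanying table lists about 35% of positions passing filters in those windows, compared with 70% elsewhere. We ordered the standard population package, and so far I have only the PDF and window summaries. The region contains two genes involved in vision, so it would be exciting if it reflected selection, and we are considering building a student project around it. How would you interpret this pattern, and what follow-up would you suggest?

I would treat this as a candidate region, but rule out a technical cause before committing a student, because half the usual callable sequence is missing.

If the pattern is real, my best bet is linked selection in a region of low recombination, perhaps near a centromere. FST rises when diversity within populations falls, while lower Dxy suggests diversity was already reduced in their ancestor. An additional deep-water sweep remains possible, but two vision genes in 3 Mb could be coincidence.

1. Ask the provider for BAMs, an all-sites VCF and their methods, particularly the denominator and missingness filter. Dividing by full window length would halve both π and Dxy relative to elsewhere, though it would not readily explain the population difference.
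2. Compare depth, mapping quality and missingness between populations, and inspect repeat content. Differences could indicate structural variation or reference bias.
3. Recalculate with pixy, using fish of similar, adequate sequencing depth and tolerating missing calls. Requiring calls in nearly every fish can lower both π and Dxy, because variable sites tend to fail more often. The effect may be small in cichlids, so check whether the dip changes as you relax that requirement.
4. Check a recombination map and run a regional PCA. Three clusters, with the middle one most heterozygous, would suggest an inversion.
5. Look for a localised sweep with SweepFinder2 or XP-EHH, and for strongly differentiated variants in the vision genes.

A signal that holds across filter settings and peaks near those genes would justify the project. If it stays broad, frame the project around what shapes differentiation across the genome.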